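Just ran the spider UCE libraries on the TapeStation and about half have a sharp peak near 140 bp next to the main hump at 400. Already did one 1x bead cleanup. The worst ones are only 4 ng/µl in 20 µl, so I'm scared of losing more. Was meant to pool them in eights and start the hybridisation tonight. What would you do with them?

I'd pool first, clean the affected pools once with 0.8x beads, and hybridise tonight. The 140 bp peak is almost certainly adapter dimer, and pooling spares you handling tiny amounts individually. If it's only a few percent of the signal, go straight ahead, since most dimer washes away during capture.

Group libraries with similar dimer levels and yields, and balance them using the TapeStation concentration for roughly 200 to 1,000 bp, because Qubit counts dimer too. Your weakest hold 80 ng including dimer. The usual target is about 500 ng per pool, or 60 ng each, but somewhat less generally works.

Measure each pool's volume, add 0.8x beads, wash twice with fresh 80% ethanol, and elute in about 30 µl without overdrying. Expect to lose perhaps 20 to 30%, and keep the supernatants so you can rescue DNA with more beads. Check on the TapeStation, then concentrate to your hybridisation volume. A small remaining peak is fine.

If a library is mostly dimer, hold it for a later pool. Clean it, run four to six cycles with P5/P7 primers, and clean again. Cleaning first matters because dimer amplifies preferentially.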